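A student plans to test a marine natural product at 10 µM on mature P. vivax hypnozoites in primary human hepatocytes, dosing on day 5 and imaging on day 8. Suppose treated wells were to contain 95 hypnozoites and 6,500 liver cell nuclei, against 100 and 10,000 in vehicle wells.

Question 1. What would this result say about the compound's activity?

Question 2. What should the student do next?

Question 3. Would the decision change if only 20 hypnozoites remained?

Answer 1. Read the host nuclei first. They are down 35%, beyond the limit of about 20%, so activity is unresolved. Hypnozoite counts often rebound at host-damaging doses, which could conceal activity at lower ones.

Answer 2. Run a dilution series, counting both parasites and nuclei. This is a precaution, and it may well reveal no activity.

Answer 3. No, because toxicity can also depress parasite counts. In either case, the student should titrate the compound and advance it only if it inhibits reproducibly at doses that leave the nuclei intact.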